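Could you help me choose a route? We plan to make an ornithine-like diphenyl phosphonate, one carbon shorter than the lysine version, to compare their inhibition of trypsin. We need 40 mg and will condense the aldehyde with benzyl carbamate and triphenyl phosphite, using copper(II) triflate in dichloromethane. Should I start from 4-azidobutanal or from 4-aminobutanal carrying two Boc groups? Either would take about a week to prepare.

Your second route asks a protecting group that comes off in acid to sit through a reaction driven by a Lewis acid. Whenever a catalyst resembles the reagent used for deprotection, it may uncover part of the molecule early, and the uncovered group can then divert the starting material.

Here the second Boc is what stops the nitrogen from closing onto its own aldehyde. Copper triflate possibly removes it, although that explanation is unproven. The poor outcome is known: the doubly protected ornithine precursor condenses in only about 5–10%, so you would lose most of your week's work in one step.

Take the azide. Double Boc protection also fails to rescue 5-aminopentanal, at 5% or less, whereas 5-azidopentanal gives about 60–70%. That figure belongs to the lysine chain, so pilot your shorter one before relying on it. Small azides can explode, so keep batches small, use a shield and never distil. Wash out inorganic azide before the material meets dichloromethane, acid or copper.

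Your catalyst and solvent suit triphenyl phosphite, so run the condensation for 16 hours at room temperature. Then release the amine with polymer-supported triphenylphosphine in THF for about 72 hours, including water for the hydrolysis, and filter off the resin.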